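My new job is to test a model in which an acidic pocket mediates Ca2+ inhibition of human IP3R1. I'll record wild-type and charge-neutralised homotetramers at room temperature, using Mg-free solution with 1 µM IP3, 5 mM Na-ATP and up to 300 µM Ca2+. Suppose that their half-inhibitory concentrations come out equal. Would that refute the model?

I'd be judging a part dispensable while another influence on the protein is turned all the way up. A contribution that matters in the normal range can become invisible at such an extreme.

Free ATP is at that extreme here, given an EC50 near 150 µM. Equal values could make me reject the right pocket. Perhaps high ATP exposes a backup inhibitory site, although that is conjecture.

So no, the model would survive. This much ATP can make an inhibition-defective IP3R1 look entirely normal, even with tenfold more IP3. I'll base the test on 100 µM ATP, with rebuffered and measured Ca2+, and keep 5 mM for comparison. If the model is right, I should find unchanged activation but higher mutant activity on the falling limb, which I'll look for at 30, 100 and 300 µM Ca2+.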